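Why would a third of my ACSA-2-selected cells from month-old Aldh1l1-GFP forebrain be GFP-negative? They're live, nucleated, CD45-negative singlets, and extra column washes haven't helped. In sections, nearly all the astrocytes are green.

My best bet is that they're mostly O4-positive oligodendrocyte lineage cells, which can make up that much of an ACSA-2 eluate at this age. ACSA-2 recognizes ATP1B2, which is high on astrocytes but not exclusive to them, and a column can retain weakly labeled cells too. Extra washes or a second column are unlikely to remove cells that have bound beads. Your sections show that astrocytes are green, but not that everything binding ACSA-2 is an astrocyte.

Next I'd suspect endothelial cells and pericytes carrying torn astrocyte endfeet, which can pass as singlets with ACSA-2 signal but little GFP. Whole forebrain also brings in ependymal and choroid plexus cells, which can express ATP1B2. Astrocytes that have leaked GFP are less likely, given your viability gate.

The quickest test is to stain input and eluate for O4, PDGFRα and CD31, adding CD13 for pericytes if you have room. Use a GFP-negative littermate to set the gate, since a shoulder of dim astrocytes is easily scored as negative. Include fluorescent ACSA-2, remembering that beads can compete with it and papain can strip some of the other epitopes. A separate GFP-negative, ACSA-2-dim, O4-positive population would largely settle it.

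If it's oligodendrocytes, deplete with anti-O4 beads before selection. Density-based debris removal leaves these cells behind, and myelin removal beads may miss those with little myelin. After Fc block, label for 15 minutes at 2–8°C, wash, and run a column, keeping the flow-through and washes. Only then add ACSA-2 beads, or the depletion column will take your astrocytes too. This should remove most of the O4-positive cells, but check purity and yield on a split sample. Also try half and a quarter of your usual ACSA-2 bead dose, checking the flow-through for lost green cells. For vascular cells, add CD31 depletion, though free pericytes will escape it. For ependymal or choroid cells, dissect away the ventricular lining and plexus.

If the stains are uninformative, sort a few thousand cells from each population and run qPCR for Aldh1l1, Slc1a3, Mog, Pdgfra, Cldn5, Rgs5, Foxj1 and Ttr. Comparable astrocyte transcript levels in both would point back to GFP loss or incomplete reporter expression. If you need clean cells right away, sort GFP and ACSA-2 double positives through a 100 µm nozzle.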